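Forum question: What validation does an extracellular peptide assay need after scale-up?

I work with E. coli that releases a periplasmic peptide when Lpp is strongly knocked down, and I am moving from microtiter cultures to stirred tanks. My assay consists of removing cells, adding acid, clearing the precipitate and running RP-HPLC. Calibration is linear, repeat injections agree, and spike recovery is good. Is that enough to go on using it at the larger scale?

Best answer: No, because all those checks can pass while the assay overlooks most of your product. Under these tank conditions, the bacteria shed outer membrane vesicles, and the peptide is probably trapped inside, where acid fails to release it. Enclosure remains an inference from limited evidence, but you can test recovery directly with real reactor samples.

Split early, middle and late supernatants in two. Give one half your usual treatment. Heat the other, unfiltered and unacidified, in SDS sample buffer to dissolve any membranes, and separate several dilutions by Tricine SDS-PAGE. Put purified standards on each gel, with a preinduction lane for background. Use Coomassie densitometry of the intact band, staying in the linear range, and divide its micrograms by the microliters of original supernatant loaded to get g/L.

Rely on that figure until HPLC reproduces it within replicate error at all three stages. Confirm a doubtful band by immunoblot or mass spectrometry. Validate again whenever scale, medium or knockdown strength changes, and hold alternative extractions such as urea to the same test.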